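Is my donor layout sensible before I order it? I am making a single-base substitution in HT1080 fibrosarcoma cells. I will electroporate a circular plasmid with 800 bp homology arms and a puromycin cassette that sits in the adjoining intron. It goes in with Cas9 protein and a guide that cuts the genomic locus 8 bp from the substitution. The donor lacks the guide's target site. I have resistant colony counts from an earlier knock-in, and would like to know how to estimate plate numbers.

Best answer: Resistant colonies arise when a cell survives the pulse, stably acquires the marker and keeps dividing. Both random insertion and homologous repair contribute, so your counts measure integration, and only genotyping measures editing.

A special problem arises when the donor is cut within its homology and the chromosome stays intact. In electroporated fibrosarcoma cells, cutting such a donor beforehand can reduce yield, and edits near its break are often lost. That design calls for cleavage inside the cell, about 1 kb from the edit.

Your guide cuts the chromosome, and your donor stays whole. Repair copies donor sequence most reliably close to a chromosomal break, so 8 bp is a good distance. Keep the layout and proceed normally.

1. Confirm that the guide cuts by sequencing the locus from a treated pool, and establish the puromycin dose with a kill curve.
2. Electroporate the circular donor with the Cas9 complex. Include a donor-only sample to gauge background integration and a mock sample to check selection.
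3. Plate at several densities, and add puromycin after two or three days. For each condition, also plate about 500 cells without drug. The fraction forming colonies is the plating efficiency.
4. Divide resistant colonies by the product of cells plated and plating efficiency to obtain integration frequency.
5. Screen clones by PCR across both junctions, with the genomic primers outside the arms. Sequence the substitution and the other alleles, which may carry indels, and check for backbone insertion.
6. Divide the number of clones you want by the product of integration frequency, viable cells per plate and the fraction correctly edited. That gives your plate count.

Use your old counts only to choose pilot densities, since efficiency varies with the guide and locus.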